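Formulation scientists might reasonably expect drug in the watery phase to be lowest when a simulated digestion ends. With some oily formulations, it crashes within minutes and then climbs partway back, possibly because early digestion products briefly overwhelm the medium. An endpoint cannot distinguish a quiet run from a disturbance followed by recovery.

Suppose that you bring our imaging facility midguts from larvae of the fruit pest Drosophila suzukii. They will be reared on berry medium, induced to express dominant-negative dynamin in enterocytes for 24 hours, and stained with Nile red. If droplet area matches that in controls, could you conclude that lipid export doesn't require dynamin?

Your design likewise leaves room for a departure and return between start and finish. Induction stands in for adding digestive enzyme, and droplet area for drug concentration. Matching images could therefore hide a real export defect, and we couldn't support that conclusion.

In D. melanogaster larvae, inhibiting dynamin raises droplet stores within 3–6 hours, but they are strongly reduced by 24, possibly because uptake fails as well. We can only suspect this in your species. Please bring guts fixed at 0, 3, 6, 9, 12 and 24 hours, with matched controls, which should reveal any passing accumulation. If you can manage only one harvest, make it 6 hours.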